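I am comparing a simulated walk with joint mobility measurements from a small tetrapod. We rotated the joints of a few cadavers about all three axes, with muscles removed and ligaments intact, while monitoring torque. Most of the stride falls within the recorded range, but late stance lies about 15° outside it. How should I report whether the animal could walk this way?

Calling the walk impossible would mistake a sampled range for an anatomical limit. Real walking can exceed such measurements by this much. Individuals differ, cautious torques leave margins unexplored, and mounting can immobilise bones that normally move.

List every specimen's endpoints with the accompanying rotations, and inspect coverage and stopping torque around the late-stance pose. Calculate its angle to the nearest measured pose as arccos((trace(AᵀB) − 1)/2), where A and B are the rotation matrices.

Then make the key comparison: withhold each cadaver in turn and see how far it falls outside the others. This shows individual variation, although it misses any undersampling common to all. If your excess is comparable, write, "Late stance lies about 15° beyond our cadaver sample, which does not rule it out. Confirmation needs measurements in living animals."

Present simulations with both original and widened limits, and compare the full stride with live X-ray kinematics if possible. Evidence is too sparse for a standard allowance. Reserve rejection for bone overlap, disarticulation, or an excess far beyond plausible variation.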